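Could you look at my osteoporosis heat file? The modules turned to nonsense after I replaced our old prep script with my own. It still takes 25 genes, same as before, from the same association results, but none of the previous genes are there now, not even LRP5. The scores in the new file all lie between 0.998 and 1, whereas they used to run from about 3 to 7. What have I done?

You have almost certainly selected the 25 least significant genes. Scores of 0.998 to 1 look like raw p-values, whereas 3 to 7 fits -log10 p. Your script probably skips the transformation but still keeps the largest values, which would explain why LRP5 vanished.

I don't have the file itself, but you can confirm this by looking up two or three of its genes in the association table. Their p-values should equal their heat scores. If they don't, check whether you are reading the wrong column, such as adjusted p-values.

Compute -log10 of the unadjusted p-value, drop missing values, sort numerically from largest to smallest, and keep the first 25. Simply reversing your current sort is not enough, because HotNet2 treats larger scores as hotter and your best genes would get the least heat.

Compare the corrected file with the old one, expecting the same 25 genes, including LRP5, with scores of about 3 to 7. Then rerun HotNet2, including delta selection, and discard the modules from the faulty file.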